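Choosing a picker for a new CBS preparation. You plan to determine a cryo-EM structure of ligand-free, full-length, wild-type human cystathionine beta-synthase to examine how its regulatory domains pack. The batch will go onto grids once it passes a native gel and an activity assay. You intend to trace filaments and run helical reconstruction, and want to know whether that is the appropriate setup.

Use filament tracing. Normal biochemistry can mislead when a substitution lies at or near the contact between a filament's building blocks. CBS P422L, for example, can behave normally in gels and assays while giving only dimers and a few tetramers on ligand-free grids. Your protein is full-length wild type, so that contact is unaltered, and this form of CBS makes ordered filaments on grids without ligand. Your expectation rests on more than the gel and the assay.

Proceed in the usual order.

1. Freeze grids under your established conditions. During routine screening, choose areas with thin ice and well-separated filaments. If filaments overlap heavily, lower the concentration.

2. Collect movies, correct for motion and estimate the contrast transfer function. Discard images with crystalline ice, heavy contamination or poor fits.

3. Measure the filament width and tune the tracer on a small set of micrographs. Check by eye that picks follow the axes and avoid crossings and hole edges.

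4. Extract overlapping segments, spaced by roughly one helical rise, in a box that comfortably exceeds the filament width and includes several repeats.

5. Run 2D classification and retain classes with clear internal detail. If the initial tracing is untidy, use the best classes as templates and repeat it.

6. Generate an initial map and refine it, starting from the twist and rise of the ligand-free wild-type filament. Allow both values to refine against your data.

7. Inspect the half-map correlation and confirm that the density shows protein features appropriate to the reported resolution. If the regulatory domains are blurred, try local refinement around the central repeats.

This sample calls for no additional comparison grids or separate search for free dimers. Set up the tracer and continue with helical reconstruction as planned.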